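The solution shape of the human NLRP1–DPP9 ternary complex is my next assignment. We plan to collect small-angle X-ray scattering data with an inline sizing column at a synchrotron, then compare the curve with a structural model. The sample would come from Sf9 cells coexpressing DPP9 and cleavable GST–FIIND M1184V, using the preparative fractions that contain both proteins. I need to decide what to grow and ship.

A scattering curve describes whatever reaches the beam after the column, regardless of what shared a tube beforehand. This Sf9 pair copurifies, yet on reinjection for SEC–MALS it shows essentially DPP9 dimer. Free UPA is limiting, and the weak binary complex probably comes apart during the run. I could therefore fit a ternary model to bare DPP9. Behaviour at higher SAXS concentrations is unsettled, so I will start with added UPA and check the mass at my intended load.

I will coexpress SUMO–UPA, joined directly at residue 1213 so that host proteases expose the native N-terminus, with the other two proteins. GST capture, TEV cleavage and gel filtration come next. On Superose 6 SEC–MALS, I want a double peak with a front near 250 kDa, rather than only the 200 kDa dimer.

As labs report different outcomes, a small batch without SUMO–UPA gets the same test. Unless it yields the heavier species with verified components, I will ship the three-construct material and analyse frames from the leading part of its peak.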